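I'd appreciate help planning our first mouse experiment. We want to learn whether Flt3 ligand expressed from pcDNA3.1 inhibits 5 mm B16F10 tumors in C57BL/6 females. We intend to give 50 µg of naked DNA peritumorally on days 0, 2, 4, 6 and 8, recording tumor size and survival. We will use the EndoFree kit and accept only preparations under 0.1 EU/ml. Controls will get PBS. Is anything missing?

Empty pcDNA3.1 made and dosed that way slows B16F10 growth, even when it meets your endotoxin limit. It does not significantly extend survival, so look for it in the size measurements. Beating PBS will not show that Flt3 ligand works.

Add an empty-vector arm, and take both plasmids through Triton X-114 extraction, which gives vector with minimal effect on these tumors. Keep all solutions endotoxin-free.

1. Equilibrate the detergent three times against ten volumes of TE, pH 8.0 (six hours at 4°C, then overnight at 37°C), saving the bottom layer.
2. Adjust each plasmid to 0.8 mg/ml in TE, then to 0.3 M sodium acetate, pH 5.2.
3. Vortex with 0.03 volumes of detergent. Allow 15 minutes on ice and ten at 37°C.
4. Centrifuge at room temperature (400 × g, two minutes) and collect the upper phase. Extract it twice more.
5. Pellet with 0.7 volumes of isopropanol, rinse in 70% ethanol, dissolve in TE and dilute in PBS.

Retain the PBS mice, but make Flt3 ligand versus extracted empty vector your deciding test.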